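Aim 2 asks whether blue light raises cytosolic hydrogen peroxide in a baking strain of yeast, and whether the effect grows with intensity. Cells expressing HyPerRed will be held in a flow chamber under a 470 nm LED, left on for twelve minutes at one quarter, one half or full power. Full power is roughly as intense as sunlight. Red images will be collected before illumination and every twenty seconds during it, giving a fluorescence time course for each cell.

The natural first analysis would score each cell's rise above baseline. We will not rely on it, because blue light keeps bleaching HyPerRed, whereas oxidation can at most roughly double its brightness. We anticipate raw traces that stay level for about two minutes and then fall, with full power lowest even if it generates the most peroxide. Evidence for that timing is limited, so we will measure it on our microscope.

1. We will record cells carrying the peroxide-insensitive C199S variant at all three powers, with identical settings and timing.
2. Each cell's median fluorescence will be normalized as f(t) = F(t)/F(before).
3. Our outcome will be R(t) = f_sensor(t)/mean[f_C199S(t)], matched for power and time. Slower fading than the control gives R above 1 and indicates peroxide.
4. Figures will show mean R, its uncertainty and both uncorrected curves.
5. We will compare the probes using uncorrected per-cell f values, by Mann–Whitney test if skewed.

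R is a relative measure and assumes that both probes bleach alike.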